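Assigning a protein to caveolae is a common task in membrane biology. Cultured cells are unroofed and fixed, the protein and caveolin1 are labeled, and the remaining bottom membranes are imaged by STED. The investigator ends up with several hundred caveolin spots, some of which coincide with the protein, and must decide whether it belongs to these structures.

The decision requires a third label, clathrin, in the same specimen. Caveolae commonly abut clathrin-coated structures, and at 40–60 nm resolution a protein at the coat's margin can appear to occupy its neighbor. Such overlap can exceed randomized and uniform membrane controls, since neither reproduces the pairing. A modest percentage is equally uninformative, because a clathrin protein and a real partner of some caveolae may both mark around a fifth.

Score caveolae one at a time for above-background signal within about 75 nm of the center, and score clathrin structures out to their rims. Calculate the positive fraction separately for caveolae near and far from clathrin, starting with a boundary 100–150 nm from its edge. This boundary rests on reasoning alone, so check that moving it preserves the conclusion. Run cavin1 and dynamin2 in parallel as caveolar and clathrin-associated references, respectively.

Accept a protein whose signal follows caveolae, persists away from clathrin, and exceeds both chance and dynamin2. Overlap seen only beside clathrin remains unproven, and correlative platinum replica electron microscopy can resolve it.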